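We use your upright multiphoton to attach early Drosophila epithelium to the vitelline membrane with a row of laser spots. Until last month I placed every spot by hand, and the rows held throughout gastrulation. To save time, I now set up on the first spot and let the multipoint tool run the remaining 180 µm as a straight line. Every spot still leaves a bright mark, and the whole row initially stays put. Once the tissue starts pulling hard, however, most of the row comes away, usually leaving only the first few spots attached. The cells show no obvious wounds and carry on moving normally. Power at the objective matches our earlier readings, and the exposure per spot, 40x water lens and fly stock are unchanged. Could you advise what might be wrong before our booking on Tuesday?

My best bet is that the row is drifting out of the right focal plane and into the cells. Lasting anchors need the focus at the interface between the cells and vitelline membrane, where the laser presumably fuses the two. Just 2 to 5 µm below the tissue surface, anchors tend to resist at first, then detach and let the cells move on, as yours do. The embryo is curved, so over 180 µm at fixed z the surface can easily rise that far above your focus. By hand, you probably refocused at each spot. A bright mark doesn't prove attachment, and weak anchors only reveal themselves under load.

To check, take a z-stack of a freshly marked row and reslice along its length. Look for marks that sink below the interface as you move away from the start. Existing stacks may answer this before Tuesday.

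The fix is to give each point its own z, on the apical surface as close to the membrane as possible, using membrane autofluorescence as your guide. If the tool only works in one plane, split the row into segments of about 20 to 30 µm and refocus for each, going shorter where the curve steepens. Mounting the target region level also helps. Keep your current power, since raising it risks wounding cells wherever the focus is right.

If the depth looks correct throughout, the tool may be delivering less dose to later spots, either through falloff towards the field edge or different shutter timing. Run the row in reverse order while keeping the original focus and position. If the first spots fired now hold, suspect timing and add a pause between points. If the original end still holds, move the failing end to the field centre without changing z. Improvement there points to falloff, which you can avoid by moving the stage between segments.

On Tuesday, I'd compare a few refocused rows with a couple placed by hand, following both through the strongest pulling. Hand placement remains your fallback if you need data that day.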